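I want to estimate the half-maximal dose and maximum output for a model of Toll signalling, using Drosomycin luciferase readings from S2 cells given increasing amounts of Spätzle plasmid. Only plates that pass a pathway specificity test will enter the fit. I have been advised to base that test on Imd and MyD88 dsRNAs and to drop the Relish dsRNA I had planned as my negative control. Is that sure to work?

Yes, that is the right default. In at least one S2 stock, Imd dsRNA leaves the Spätzle-induced reporter unchanged, MyD88 dsRNA blocks it, and Relish dsRNA lowers it. With cells like those, your original test would reject good plates, or persuade you to add an Imd input that the response does not have.

What nobody can promise is how Relish behaves in your stock, because labs disagree on that. Find out before collecting the curves.

1. Set up GFP, Relish, MyD88 and Imd dsRNAs in triplicate, with and without Spätzle. A workable amount is 0.4 μg dsRNA per 1.2×10^5 cells in 96-well plates at 26°C.
2. Add the dsRNA together with the Spätzle, reporter and normaliser plasmids, substituting empty vector in the uninduced wells. Read at 48 h and divide reporter by normaliser.
3. Confirm that, relative to GFP, MyD88 dsRNA blocks induction and Imd dsRNA spares it.
4. In parallel wells without Spätzle, stimulate an Attacin A reporter for 4 h with heat-killed E. coli. Both Imd and Relish dsRNAs must suppress it, since an inactive dsRNA would also spare your Toll response.
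5. With those controls working, compare Relish with GFP in the Spätzle wells. A lower normalised signal rules Relish out as a negative control, and an unchanged one means it can serve.

If Relish does matter, that alone would not justify a Spätzle-to-Relish step in your model. Relish might carry the signal, but it might instead sustain basal reporter activity or the expression of Toll components, and none of these has been demonstrated.

Admit plates on which MyD88 dsRNA blocks and Imd dsRNA spares the response, and fit your two parameters to the GFP dsRNA dose series from those plates.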